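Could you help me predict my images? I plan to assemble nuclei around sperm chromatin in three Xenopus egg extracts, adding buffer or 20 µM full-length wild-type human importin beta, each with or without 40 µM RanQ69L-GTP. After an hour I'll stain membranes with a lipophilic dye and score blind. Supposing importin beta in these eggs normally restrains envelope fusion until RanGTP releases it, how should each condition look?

On your hypothesis, added importin beta should block envelope fusion and RanQ69L should relieve the block. Vesicles can bind chromatin without fusing, so the feature to score is whether the rim is continuous.

The main thing that could upset this is using a human protein in frog extract. If it bound frog fusion factors but could not be released by Ran, you would see inhibition without rescue. However, importin beta and Ran are highly conserved among vertebrates, and your full-length protein retains its Ran-binding region. The amounts also suit the test. Endogenous importin beta is roughly a few micromolar, so 20 µM should overwhelm the RanGTP generated around chromatin, while 40 µM RanQ69L, which stays GTP-bound, is enough to occupy both the added and endogenous protein.

The straightforward prediction therefore holds. With buffer alone, expect rounded nuclei with decondensed chromatin and smooth, continuous rims. With importin beta alone, expect small, more compact chromatin masses with a patchy or beaded coat of docked, unfused vesicles. With RanQ69L alone, the rims should be continuous, possibly with extra folds or bright patches of membrane because the restraint on fusion has been lifted. With both proteins, smooth, continuous rims should return on most nuclei, although they may stay smaller than controls because excess RanQ69L disrupts the import needed for growth. The percentages will vary among your three extracts, but each should show the same block and rescue.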